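A small hyaluronic acid gel under a mouse's skin disappears within about a month. Remove almost all the blood's neutrophils, and it vanishes nearly as fast. Yet disable oxidant production in these immune cells and their relatives, and it persists. Possibly a trickle of surviving neutrophils does the job.

Now take zebrafish embryos in which heat and a drug unlock the editing of DNA barcodes. You warm the entire embryo, but one shock leaves most barcodes untouched, probably because the switching enzyme appears only briefly. Many mild pulses work much better. In both examples, treating the animal is easily mistaken for reaching every relevant cell.

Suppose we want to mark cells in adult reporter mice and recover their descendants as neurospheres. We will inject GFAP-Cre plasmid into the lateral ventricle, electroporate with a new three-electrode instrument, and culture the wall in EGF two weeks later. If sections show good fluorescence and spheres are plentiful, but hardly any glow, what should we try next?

Notice that we supply DNA from one side of a tissue containing several cell types. Whichever cells it misses remain free to do their usual work. Unmarked stem cells could supply our spheres, as leftover neutrophils may supply oxidant, and we would wrongly discount the GFAP lineage.

The fish might tempt you to add pulses. But repetition helps when cells have missed a brief opportunity, and here the route probably selects the wrong cells. Conventional adult ventricular electroporation mostly labels the ependymal layer and essentially misses sphere-forming cells, even with a GFAP promoter and an eight-week chase. For our new instrument, that remains a suspicion.

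So try tamoxifen in GFAP-CreERT2 reporter mice alongside it, with about three animals per method. Set a size threshold first, keep transient 5–10-cell clusters out of the count, and passage apparent positives. If only tamoxifen gives self-renewing labelled spheres, switch to it.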